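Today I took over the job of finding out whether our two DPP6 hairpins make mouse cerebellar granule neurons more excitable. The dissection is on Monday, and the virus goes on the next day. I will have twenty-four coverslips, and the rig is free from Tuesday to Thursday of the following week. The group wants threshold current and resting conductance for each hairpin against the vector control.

That free slot falls on days 8–10, which is too young. The cells will still be changing electrically, and I could discard a hairpin that would work well a week later. Patching controls on the same afternoon would not help, since the effect itself would still be small.

So I will trade for days 14–18 after Monday's plating, put the feeds in my calendar and keep spare coverslips. If I run short, I will dissect again.

The two-week figure comes from limited observation, and I have never used this medium. This first batch will therefore be my pilot, with control and knockdown cells at about days 10, 14 and 18. I want controls that fire repeatedly with no sodium channel blocker present, and whose resting potential and input resistance have stopped moving.

Once I have fixed the window, I will rotate through all three vectors each day, measuring threshold current, capacitance, resting potential and G = ΔI/ΔV near rest. If both hairpins work, they may tie at a floor.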